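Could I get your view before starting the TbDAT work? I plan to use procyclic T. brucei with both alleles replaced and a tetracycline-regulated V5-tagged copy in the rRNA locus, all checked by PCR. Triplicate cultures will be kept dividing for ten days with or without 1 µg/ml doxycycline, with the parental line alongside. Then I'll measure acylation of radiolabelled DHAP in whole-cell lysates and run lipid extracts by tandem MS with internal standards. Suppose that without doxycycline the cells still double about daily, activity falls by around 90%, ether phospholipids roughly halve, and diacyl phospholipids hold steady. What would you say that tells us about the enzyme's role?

Withdrawing doxycycline shuts down the only remaining copy, and division then dilutes the existing enzyme and lipid. Ten doublings is roughly a thousandfold dilution, so I wouldn't worry about old stores. DHAP acylation starts ether lipid synthesis, whereas diacyl lipids can come from glycerol 3-phosphate, so your pattern fits. Continued growth and steady diacyl lipids also argue against general sickness.

I'd say TbDAT provides most of the measurable DHAP acyltransferase activity and is needed for normal ether phospholipid levels, while bulk diacyl synthesis manages with little of it. The remaining ether lipid could come from residual activity or serum uptake, and it is evidently enough to sustain division in your medium.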